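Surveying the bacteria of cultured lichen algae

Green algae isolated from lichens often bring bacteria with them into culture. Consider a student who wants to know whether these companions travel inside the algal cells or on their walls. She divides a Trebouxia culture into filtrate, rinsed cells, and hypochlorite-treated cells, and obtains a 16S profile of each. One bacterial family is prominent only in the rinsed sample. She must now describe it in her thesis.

Such profiles arise from whatever amplifiable DNA survives preparation. Rinsing leaves attached and internal bacteria together, while hypochlorite is intended to leave only the latter. Yet the oxidant may also damage DNA inside the alga, and a bacterium that multiplies internally may be more numerous in its extracellular stage. A true endosymbiont can thus shrink from roughly a third of reads to a few percent, just as a surface colonist can, and do so reproducibly.

The student should quote both percentages and call the family closely associated, on the strength of its enrichment over the filtrate. She should leave its location unresolved and name all three explanations.

Phylogenetic placement can then reveal obligately intracellular ancestry, and 18S sequencing can expose other potential hosts. Location itself requires imaging. She should hybridize a family-specific fluorescent probe to fixed cells, run an antisense control, and examine many cells in orthogonal confocal sections, ideally adding electron microscopy.

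How widely endosymbionts behave this way is unknown, and damage to internal DNA has not been demonstrated. No numerical adjustment can therefore replace those images.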